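A psychologist would naturally assume that including more trials gives a better estimate. But when a learned sequence of movements is replaced, people start adjusting almost immediately, and the later trials probably water down the initial slowing. Adding observations can weaken a signal when they aren't all doing the same thing.

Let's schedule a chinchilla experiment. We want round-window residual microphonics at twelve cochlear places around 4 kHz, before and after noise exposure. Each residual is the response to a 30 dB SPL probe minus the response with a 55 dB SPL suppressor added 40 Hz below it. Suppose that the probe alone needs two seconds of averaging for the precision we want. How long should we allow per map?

Before multiplying, ask whether the things being summed are alike. The psychologist's block spans trials at different stages of adjustment, and our suppressed patch spans hair cells at different phases of vibration. At the probe's peak, those phases differ enough for most of the current to cancel. The residual is about 18 dB below the probe-alone response, even where the spectrum visibly ripples. Allow two seconds and our baseline may be too noisy to reveal damage. Nor can we rescue it by choosing a narrower analysis window, because these currents arrive already mixed.

For a residual D dB down, equal signal-to-noise takes 2 × 10^(D/10) times the averaging per condition. That is about 125-fold here, or 100 minutes for twelve places and two conditions. With the suppressor at 2.1 times the probe frequency, the selected currents nearly align and the residual is only about 8 dB down, requiring about 13-fold. So leave the suppressors at the twelve target frequencies, since they set the places measured, and divide each by 2.1 to get its probe. Budget a little over ten minutes per map, and refine that with pilot recordings.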